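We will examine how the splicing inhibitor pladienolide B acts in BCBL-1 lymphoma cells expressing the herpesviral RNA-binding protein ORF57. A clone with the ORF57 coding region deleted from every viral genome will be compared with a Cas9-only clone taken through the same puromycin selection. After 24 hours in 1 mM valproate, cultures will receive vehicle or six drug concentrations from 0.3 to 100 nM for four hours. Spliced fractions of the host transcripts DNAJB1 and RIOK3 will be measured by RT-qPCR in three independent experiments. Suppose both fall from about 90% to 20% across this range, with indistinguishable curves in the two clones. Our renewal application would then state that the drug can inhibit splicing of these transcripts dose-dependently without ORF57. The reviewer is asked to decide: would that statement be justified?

The statement says that the drug can work when ORF57 is absent, so we should first ask whether it really is absent. BCBL-1 cells carry many viral episomes, and partial editing could leave a source of protein. Here, though, the coding region is deleted from every genome, which excludes both intact copies and truncated products.

Next we might worry that valproate reactivates only some of the cells. If few control cells expressed ORF57, the bulk measurement could hide an effect of the protein on drug sensitivity. Likewise, with one clone per genotype, clonal differences could mask a shift in potency. Both would matter if we claimed that ORF57 has no influence on the response. Our claim rests on the dose response within the deletion clone, however, and that stands whatever the control does.

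Could the falling spliced fraction reflect something other than splicing inhibition? Valproate and prior selection are shared with the vehicle cultures, so they cannot by themselves explain a trend with drug dose. Altered transcription or RNA decay can move such ratios, but we have a fall from about 90% to 20% in two transcripts, within four hours, at nanomolar concentrations of a compound that binds the SF3B complex directly. Splicing inhibition is much the most economical explanation, and the effect is large and seen across three independent experiments.

We can therefore say with high confidence that the statement is justified as written. Pladienolide B can inhibit splicing of DNAJB1 and RIOK3 dose-dependently in these cells without ORF57.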